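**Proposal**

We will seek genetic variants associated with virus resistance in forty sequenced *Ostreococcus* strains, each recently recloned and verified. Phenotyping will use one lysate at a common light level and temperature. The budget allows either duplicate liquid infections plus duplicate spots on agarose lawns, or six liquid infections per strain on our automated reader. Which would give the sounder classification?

**Review**

Mixed or mislabelled cultures often spoil association studies, but the recloning and verification answer that.

My concern is defining a trait by non-response in a single assay. Extra replicates reduce scatter, while leaving intact any omission that belongs to the assay itself.

Six liquid infections could thus consistently call a strain resistant although the virus can lyse it. Such strains would blur the genetic comparison, or yield variants credited with general resistance that apply only in liquid.

Take the first option. Some *Ostreococcus* strains unaffected in liquid are cleared in soft agarose, and a rare pair does the opposite. The cause is unknown, so both results are needed for all forty. From the same starters, read 3 µl spots on 0.15% agarose lawns at seven days, and follow liquid cultures at ten particles per cell for fifteen. Retest discordant strains with a dilution series. Then report plate lysis and liquid lysis as separate traits, and run the association on each.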